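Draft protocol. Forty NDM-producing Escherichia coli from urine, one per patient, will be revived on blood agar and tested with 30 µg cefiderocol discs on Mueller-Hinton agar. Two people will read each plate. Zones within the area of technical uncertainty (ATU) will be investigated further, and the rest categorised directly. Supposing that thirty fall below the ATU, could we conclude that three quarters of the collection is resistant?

Comments. The conclusion rests on an indirect reading that is verified only within a narrow window. Such a window allows for scatter around a cutoff. It may not allow for a group of borderline samples all being displaced one way by the test's materials, and a second reader would simply see the same displacement.

Here the zone stands in for the MIC. In metallo-β-lactamase-producing Enterobacterales, cefiderocol zones can indicate resistance falsely even below the ATU, probably through a combination of near-breakpoint MICs, disc brand and iron availability in the agar. The evidence is mainly from Klebsiella, so for your E. coli this is a suspicion, and all thirty could be truly resistant. Discs alone can't tell you, and three quarters could be a large overestimate. Confirm every resistant or uncertain result before counting it:

1. Hold all isolates within or below the ATU as pending.
2. Test them by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, at 5 × 10⁵ CFU/mL and 35 ± 1°C in air for 18 ± 2 hours.
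3. Send some isolates with conflicting results to a reference laboratory, since commercial panels also err.
4. Count as resistant only those with MICs above 2 mg/L, subject to current breakpoints, divide by forty, and state the method.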